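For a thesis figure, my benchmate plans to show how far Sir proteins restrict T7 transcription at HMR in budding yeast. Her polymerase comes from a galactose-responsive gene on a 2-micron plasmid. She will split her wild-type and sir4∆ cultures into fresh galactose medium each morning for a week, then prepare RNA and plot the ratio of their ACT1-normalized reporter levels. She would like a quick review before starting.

Her cells will have had abundant polymerase for a week before harvest. Under continuous galactose, HMR represses T7 transcription only about 2.5-fold, compared with about 200-fold two hours after induction. Nobody knows why, but her figure would make a strong barrier look feeble.

She should grow both strains in selective 2% raffinose, add galactose to 2% at about OD600 0.7, and collect RNA two hours later, checking for strong sir4∆ signal. The daily splits are usable only if they give the same ratio. I recommend plotting the timed result, with the induction time in the legend.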